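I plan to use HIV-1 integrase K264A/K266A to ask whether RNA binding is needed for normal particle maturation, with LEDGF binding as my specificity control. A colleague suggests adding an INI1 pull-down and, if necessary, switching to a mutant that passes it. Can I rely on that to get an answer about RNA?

Those lysines lie where the requirements for TAR RNA and INI1 binding overlap, and mutating them impairs both about equally in the isolated domain. With LEDGF alone, you would miss that second loss. The pull-down reveals it, but there is no guarantee that a selective replacement exists. Test full-length candidates in triplicate at subsaturating input, beside equal amounts of wild type, W235F (binds) and W235E (fails). If one loses RNA yet binds INI1 normally, confirm INI1 in its virions by immunoblot. Otherwise, lacking independent evidence, attribute any maturation defect to the mutated region.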